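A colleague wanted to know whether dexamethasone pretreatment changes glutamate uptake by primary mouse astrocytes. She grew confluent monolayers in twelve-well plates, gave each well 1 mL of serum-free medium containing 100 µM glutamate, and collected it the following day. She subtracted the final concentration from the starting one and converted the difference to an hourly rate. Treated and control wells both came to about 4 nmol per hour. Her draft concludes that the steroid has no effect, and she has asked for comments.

The conclusion does not follow, because 4 nmol per hour for 24 hours is essentially all of the 100 nmol supplied. Any culture that emptied its well would give that answer, however quickly it did so. Both rates are lower bounds.

Astrocytes carry high-affinity glutamate transporters and glutamine synthetase. Patient-derived glioblastoma monolayers with similar machinery can clear 100 µM in about 3 hours, leaving about 21 hours near zero between daily feeds. If her cells keep that pace, her calculation understates uptake roughly eightfold. Results are mixed across laboratories, and the timing may differ in mouse astrocytes, so she should establish it directly.

1. Keep the same density and volume, and sample parallel wells at 0, 0.5, 1, 2, 3, 6 and 24 hours after feeding. Include cell-free wells and measure cell protein.
2. Plot concentration against time for each condition. Exclude readings at the assay's floor from the rate calculation.
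3. Correct for cell-free changes and fit only the early, approximately linear decline.
4. Multiply the fall in µM per hour by the volume in mL, then divide by protein in mg. This gives uptake in nmol per hour per mg.
5. Divide the starting concentration by the hourly fall to estimate when glutamate runs out. Doubling the medium per cell should roughly double that time.
6. Confirm that several fitted points sit well above the detection limit and that dropping the last hardly changes the slope. If either check fails, sample sooner or use more medium.
7. Measure glutamine in the same samples. Its release would be consistent with conversion of some glutamate to glutamine.

She should judge the steroid by the early rates, where faster clearance can still show. Until then, the draft can say only that both groups used nearly all their glutamate within a day.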